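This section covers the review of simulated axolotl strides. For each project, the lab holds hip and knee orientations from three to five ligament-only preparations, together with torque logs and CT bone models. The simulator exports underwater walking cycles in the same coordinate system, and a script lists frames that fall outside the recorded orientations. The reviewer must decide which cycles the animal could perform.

1. Never fail a cycle merely because frames are listed. Living joints can overshoot cadaver measurements by roughly 20°, and preparations can vary by double that. These figures are thinly supported and are not pass marks.

2. Record individual endpoints with their companion rotations, because matching totals can disguise shifted ranges.

3. Read the local torque logs and coverage, because gentle handling shrinks the boundary. Retest harder where possible, discarding damaged or loosened trials.

4. Score each frame against its nearest recorded orientation using arccos((trace(AᵀB) − 1)/2), where A and B are their rotation matrices. Subtracting Euler angles misstates distance.

5. Score each preparation against the rest to gauge ordinary variation. Bias shared by all preparations stays invisible.

6. Give the greatest weight to full-stride X-ray kinematics from live axolotls, because these show the poses actually used.

7. Simulate with original and relaxed limits, and report both so that readers see what depends on them.

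8. Fail cycles involving interpenetration, disarticulation or implausibly large excesses. Label those comparable to specimen variation "not excluded, awaiting live data", since possibility does not establish use.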